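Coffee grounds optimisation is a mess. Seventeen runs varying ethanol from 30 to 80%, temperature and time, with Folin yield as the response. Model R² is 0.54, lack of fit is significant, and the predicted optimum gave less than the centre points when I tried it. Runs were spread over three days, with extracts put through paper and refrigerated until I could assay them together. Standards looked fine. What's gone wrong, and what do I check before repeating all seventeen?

My best bet is that differences between days or changes during storage have distorted the results. Good standards only vouch for the assay. Significant lack of fit means the model misses by more than your replicates scatter, so first plot residuals against day and ethanol, and see when the centre points were run. If they share one day, they could hide a day effect. If they agree across all three, look at causes that depend on solvent.

- The extracts may have changed during handling. Coffee extracts can throw sediment in the cold, and ethanol evaporates during paper filtration, both to an extent that depends on composition. Check volumes, then assay a few cold supernatants against the same extracts warmed and thoroughly mixed. If the readings rise, reassay all seventeen that way.
- The grounds or bath may have differed between days, especially if the grounds were damp. Refit with day as a block, provided it isn't confounded with a factor, and express yields on dry mass.
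- Ethanol may be affecting the Folin reaction or clouding it after carbonate addition. Compare gallic acid in 30 and 80% ethanol. If they differ, dilute extracts at least tenfold and match the solvent throughout.
- The model may be wrong. Look for one mistyped or failed run and check that squared terms are included. Yield often plateaus around 40 to 60% ethanol and then falls, which a quadratic can fit badly.

Ignore the predicted optimum for now, since a model this poor cannot locate it. If reassaying or blocking repairs the fit, you may only need to confirm the new optimum in triplicate.

Otherwise, run three fresh centre points on each of two days from one dried, mixed batch. Use sealed tubes, centrifuge, make up to fixed volume and assay the same day. Once they agree within about 5%, repeat the design in randomised blocks with two centre points daily. If your existing centre is already near the best yields, simply adopting it is reasonable.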